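An intervention can act on the route to a readout and leave the thing being read untouched. Today's example comes from fly wings. Excess TOR growth signalling lowers two accepted indicators of the gene regulator Yorkie, yet its transcriptional activity shows no detectable fall. Both indicators oppose cell death, so a death-promoting response may be lowering them together. My takeaway is that two measures can agree because they share a weakness.

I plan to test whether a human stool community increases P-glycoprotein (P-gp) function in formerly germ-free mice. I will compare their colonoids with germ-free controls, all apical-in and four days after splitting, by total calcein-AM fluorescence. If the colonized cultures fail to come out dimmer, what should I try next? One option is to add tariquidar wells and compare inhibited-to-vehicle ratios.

Both of my measures would pass through one cellular conversion, and anything that accelerates it could bias them together. Colonization is my TOR, and brightness and the ratio are my two indicators. In a simple, untested model, the ratio is 1 + p/(h + d), with p for pumping, h for hydrolysis and d for passive escape. Faster hydrolysis raises brightness and shrinks the ratio, so I would twice infer weaker pumping.

Colonization can strongly upregulate carboxylesterases while P-gp also rises, so brighter cultures could plausibly have more pump. With export going into a sealed lumen, total fluorescence can't even give me the sign. My next move should be insert monolayers with verified polarity and barriers. I will measure digoxin permeability each way, divide basolateral-to-apical by apical-to-basolateral, and compare the tariquidar-sensitive efflux mouse by mouse.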